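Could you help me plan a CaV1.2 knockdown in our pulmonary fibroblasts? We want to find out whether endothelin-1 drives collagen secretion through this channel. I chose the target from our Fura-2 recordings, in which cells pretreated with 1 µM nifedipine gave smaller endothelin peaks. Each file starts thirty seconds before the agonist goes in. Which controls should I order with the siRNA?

Hold the order until you have confirmed the target. Nifedipine alone can elevate Ca²⁺ in lung fibroblasts, and your files begin too late to show that happening. A higher starting level or partly emptied stores could shrink the endothelin peak with no channel block. The effect is sparsely documented, so measure it in your cultures.

1. Depolarise with about 50 mM KCl in place of equimolar NaCl, then give endothelin-1. If only endothelin works, CaV1.2 is a poor candidate.
2. On new coverslips, collect two minutes without drug and keep acquiring through five to ten minutes of light-protected 1 µM nifedipine. Treat vehicle controls identically.
3. Subtract each cell's mean pre-drug 340/380 ratio from its trace. If the rise exceeds vehicle and noise, your smaller peaks cannot justify the knockdown. Try a structurally unrelated blocker, also checked alone.
4. If the trace is flat, add endothelin with the blocker still present.

Buy the siRNA if a blocker that leaves resting Ca²⁺ unchanged reduces both the potassium and endothelin responses. Otherwise, explore store-operated and TRP entry by Ca²⁺ removal and add-back.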